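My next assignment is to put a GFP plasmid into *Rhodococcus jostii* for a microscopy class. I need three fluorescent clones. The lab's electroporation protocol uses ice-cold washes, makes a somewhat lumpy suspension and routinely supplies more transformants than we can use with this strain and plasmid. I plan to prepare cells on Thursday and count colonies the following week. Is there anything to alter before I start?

I see no reason to alter it. Wash temperature deserves attention in *Nocardia cholesterolicum*, where fresh NRRL 5767 cells give many more transformants from room-temperature preparations than from cold ones. It is also worth testing when another strain transforms poorly after cold washes. Our protocol already supplies a surplus with the very strain and plasmid I'll be using, so I have no shortage to fix.

The lumps don't change that. I judge competent cells by the transformants they produce, and I need only three. A temperature comparison would use up cultures and plates without making the class any better.

On Thursday I'll chill the water and glycerol, harvest at our usual density and wash on ice as written. I'll resuspend gently in the normal volume, then pulse one aliquot with the GFP plasmid and another without DNA. After the usual recovery, both go on selective agar. Once colonies appear, I'll check that the control plate is clear, confirm fluorescence and streak three clones for the class. The cold protocol stays.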